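**Finding periplasmic self-interaction mutants by bacterial two-hybrid**

When a single-pass membrane protein self-associates through its periplasmic domain, full-length two-hybrid fusions can stay strongly positive for mutants whose isolated domains give little or no signal. In E. coli MreC, some mutants give a wild-type signal at full length but lose it when the domain is expressed alone in the cytoplasm. Screening only full-length fusions, the usual way to preserve topology, misses these candidates.

For MreC, remove the anchor and express the domain in the cytoplasm. Fuse residues 33–367 to the T18 and T25 reporter fragments, with no signal peptide and with the mutation in both fusions. Spot co-transformed BTH101 cells on selective LB plates with 40 µg/mL X-gal and 100 µM IPTG. Incubate overnight at 30°C alongside wild-type and empty-vector controls.

Masking of defects by native partners or by concentration in the membrane is an untested explanation. The mutant domains could instead misfold or degrade in the cytoplasm, so treat negatives as candidates. Immunoblot them, which detects degradation but not misfolding, and retest by crosslinking the full-length protein. Introduce one interface cysteine into a cysteine-free background (L108C in MreC), and check that each mutant keeps its phenotype, since many do not. Treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench with 28 mM β-mercaptoethanol, and compare the dimer fraction with that of the cysteine-only parent. A mutant missed by full-length fusions can crosslink poorly, which can mean either dissociation or altered shape.

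The disagreement between formats is established for MreC, and some of its mutants stay positive in both.

For another protein, first spot wild type and several likely interface mutants in both formats. If wild type is positive in both and some mutants lose signal only as domains, screen with the domain. This detects disagreement without identifying its cause. If the same mutants lose signal in both, keep full-length fusions. If every mutant stays positive, the check is inconclusive, so try more mutants. If the wild-type domain is negative, try full-length crosslinking.

Keep the anchor when the transmembrane helix drives association, when folding needs periplasmic disulfides or cofactors, or when testing binding to an anchored partner's periplasmic region. For self-interaction of MreC, or another protein showing the same disagreement, pick candidates with the cytoplasmically expressed domain and retest them by full-length crosslinking.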